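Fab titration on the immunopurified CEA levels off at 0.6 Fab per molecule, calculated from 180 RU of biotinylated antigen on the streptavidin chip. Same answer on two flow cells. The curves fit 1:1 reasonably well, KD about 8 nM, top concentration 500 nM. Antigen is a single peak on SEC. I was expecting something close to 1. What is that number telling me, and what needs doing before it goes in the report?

It most likely means that only about 60% of the captured material presents an epitope your Fab can bind. At 500 nM you are about 98% saturated, and inactive Fab would shift the KD rather than the plateau.

Check the arithmetic first. With glycosylated CEA at about 180 kDa and Fab at 50 kDa, full occupancy is 50 RU, so 0.6 means 30 RU. Using the polypeptide mass of CEA would by itself explain the shortfall.

If that holds, I would suspect damage during elution from the antibody column, especially with acid, followed by biotin blocking the epitope, then copurified protein adding to the captured mass. Some well-folded CEA glycoforms may also fail to bind your Fab, and the column could enrich them even if its antibody binds far away. A single SEC peak excludes none of these.

To separate them, capture your CEA before and after biotinylation on a noncompeting antibody, alongside CEA purified without your column antibody, and saturate with Fab. If only the biotinylated sample is low, relabel at one or two biotins per molecule. If both of yours are low, try gentler elution, then test for selection by purifying the same starting material another way. If all approach 1, suspect contaminants or regeneration damage on the original chip, though the capture antibody may itself select glycoforms.

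The KD can still be valid for the active fraction. Report it as about 8 nM with an apparent stoichiometry of 0.6, state the masses assumed and the column antibody, and leave the cause unassigned unless you have tested it.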